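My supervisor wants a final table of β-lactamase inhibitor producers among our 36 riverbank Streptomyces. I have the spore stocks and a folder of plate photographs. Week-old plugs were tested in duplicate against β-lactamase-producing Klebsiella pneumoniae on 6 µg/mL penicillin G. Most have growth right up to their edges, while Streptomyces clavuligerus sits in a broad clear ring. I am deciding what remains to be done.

A table copied from these photographs could list weak producers as inactive. The likely trouble is that 6 µg/mL is little enough for partly disabled β-lactamase to deal with, whereas 60 µg/mL can overwhelm it. Matching duplicates and that broad ring offer no assurance about faint activity. Above all, the blank isolates need another test with more penicillin.

1. I will revive the stocks on soy agar and take plugs on day 7 or 8, adding earlier and later samples where possible to catch short-lived production.

2. Each isolate will go onto seeded plates at 0, 6 and 60 µg/mL penicillin G. Three 100 mL portions of agar will receive 0, 10 and 100 µL of a 60 mg/mL stock, respectively.

3. The case for 60 comes from very few strains, so I must check it here. Sterile plugs should leave no zone, and the lawn should be unbroken. If it is patchy, I will titrate to the highest dose that permits uniform growth. A weak producer would be a useful control if we have one.

4. My table will distinguish candidates active at both penicillin doses from weaker candidates active only at 60. Anything that also clears the penicillin-free plate makes an antibiotic, leaving its inhibitor status open. Isolates with no zones will read "not detected," followed by the medium, sampling days and concentrations.

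5. To confirm candidates, I will make methanol extracts, as ethyl acetate may miss polar inhibitors. These should suppress nitrocefin hydrolysis by cell-free Klebsiella extract relative to solvent alone.

6. Clavulanic acid gets its own column, filled in only after HPLC of aqueous extracts derivatized with imidazole. A ring on a plate cannot tell me which compound caused it.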